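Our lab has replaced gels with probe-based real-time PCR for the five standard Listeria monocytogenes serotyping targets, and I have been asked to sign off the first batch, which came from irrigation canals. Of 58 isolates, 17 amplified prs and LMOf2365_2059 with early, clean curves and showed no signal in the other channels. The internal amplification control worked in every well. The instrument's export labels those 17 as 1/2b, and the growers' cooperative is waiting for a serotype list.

I need to confirm those 17 by sequence-based relatedness or serology before I approve any of them as 1/2b. Probes detect the same genes that gels do, and those genes can be gained or lost without changing the antigens. Serotype 4b strains of sequence type (ST) 782 lack LMOf2365_1900, while certain 1/2a strains have lost lmo0737 and acquired LMOf2365_2059. Both turn up in surface water, and both would give these curves. Another run would agree with the first, because the instrument is reporting gene content correctly.

I will sequence the isolates and cluster them with references of known serotype by core-genome multilocus sequence typing, disregarding the software's PCR-serogroup field. Clustering with lineage II 1/2a references indicates 1/2a. Lineage I contains both true 1/2b and ST782, so there I must also identify the clone. If sequencing is unavailable, I will request full antiserum panels, with O antigens to separate 4b from 1/2b and H antigens to separate 1/2a from 1/2b.

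Meanwhile, the cooperative's list will say "PCR profile IIb, serotype unconfirmed."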